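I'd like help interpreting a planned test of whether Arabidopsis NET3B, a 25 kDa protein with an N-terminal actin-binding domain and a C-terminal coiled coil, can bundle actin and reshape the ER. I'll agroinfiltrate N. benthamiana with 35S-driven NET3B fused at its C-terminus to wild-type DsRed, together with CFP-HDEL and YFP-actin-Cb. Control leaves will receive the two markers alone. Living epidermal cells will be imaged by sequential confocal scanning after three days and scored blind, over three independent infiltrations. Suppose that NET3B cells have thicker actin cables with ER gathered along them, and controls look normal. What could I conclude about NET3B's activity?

Suppose the conclusion that NET3B bundles actin later proved wrong, despite normal controls in all three infiltrations. The cause would have to be something present only in the test leaves. The actin chromobody and CFP-HDEL can perturb their targets at high levels, but both are in the controls, so they are unlikely to explain the difference alone. What the controls never encounter is DsRed attached to an actin-binding protein.

Wild-type DsRed is an obligate tetramer and is also prone to aggregation. Each assembled fusion therefore presents four actin-binding domains, which is enough to crosslink filaments even if native NET3B merely binds along one. If NET3B also contacts the ER, the same clustering would strengthen that attachment and draw membrane onto the cables. Even without direct contact, plant ER follows actin and could gather along abnormal bundles. The tag can thus produce both observations. This is a large risk, because tetramerisation is DsRed's normal state. The coiled coil might let NET3B self-associate and bundle unaided, but this construct cannot distinguish that from the tag's contribution. Free DsRed would not settle it either, since it has no actin-binding domain to multiply.

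Strong 35S expression adds a lesser limitation. Even a genuine activity at that abundance may exceed anything the native protein does in Arabidopsis.

The result would show only that overexpressed NET3B–DsRed reorganises actin and ER, with tag-driven crosslinking a likely contributor. It would not establish that NET3B itself does either. The experiment should use a monomeric tag such as mCherry, together with untagged NET3B and the same markers, comparing similar expression levels. Thick cables and gathered ER with untagged protein would support a real activity in cells, whereas ER recruitment to normal cables would suggest linking without bundling. A claim of direct bundling would further require purified, untagged NET3B to bundle filaments in low-speed cosedimentation or microscopy.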